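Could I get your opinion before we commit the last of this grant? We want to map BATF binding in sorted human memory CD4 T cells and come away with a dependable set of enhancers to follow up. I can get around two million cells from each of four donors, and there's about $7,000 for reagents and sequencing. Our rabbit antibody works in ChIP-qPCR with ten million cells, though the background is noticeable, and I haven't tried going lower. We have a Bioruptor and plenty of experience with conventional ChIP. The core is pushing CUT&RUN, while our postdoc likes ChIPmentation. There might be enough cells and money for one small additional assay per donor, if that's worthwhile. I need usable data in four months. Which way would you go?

I'd go with CUT&RUN, provided it passes a three-week pilot. It suits your cell numbers and needs only about 10 million read pairs per sample, but your antibody may not transfer.

Pilot on spare donor cells, using 500,000 per reaction, with your antibody, a second BATF antibody, IgG and H3K4me3. Look for known targets and AP-1/AICE motifs. Run ChIPmentation alongside as your fallback, and switch if it's cleaner. Keep stimulation consistent, since BATF rises sharply with activation.

Make H3K27ac CUT&RUN on 100,000 cells your extra assay, since it identifies active enhancers more directly than ATAC-seq. Follow up distal BATF peaks found in at least three donors and flanked by H3K27ac. Favour those open in public memory CD4 DNase-seq or ATAC-seq, especially with ChIPmentation, since ChIP peaks in closed chromatin often fail validation. BATF can help open chromatin, so match the map's stimulation to yours.

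Allow roughly $1,500 for the pilot, $4,000 for the donors and $1,500 for repeats, and book sequencing now.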